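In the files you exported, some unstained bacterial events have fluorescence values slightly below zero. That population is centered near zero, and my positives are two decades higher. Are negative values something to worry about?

No, they are normal. The cytometer subtracts a baseline from each measurement, so noise puts cells with almost no fluorescence on either side of zero. Compensation, if applied, can widen that spread. An unstained population centered near zero with positives two decades higher is a good result.

Display the data on a biexponential (logicle) or arcsinh scale, with the linear region wide enough to show the unstained cells as one peak. A log axis hides negative events or piles them against the edge.

Keep those events in the analysis, since removing them inflates your percentage positive, and report medians, since geometric means cannot handle negative values. You can go ahead and gate in the gap between the populations.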